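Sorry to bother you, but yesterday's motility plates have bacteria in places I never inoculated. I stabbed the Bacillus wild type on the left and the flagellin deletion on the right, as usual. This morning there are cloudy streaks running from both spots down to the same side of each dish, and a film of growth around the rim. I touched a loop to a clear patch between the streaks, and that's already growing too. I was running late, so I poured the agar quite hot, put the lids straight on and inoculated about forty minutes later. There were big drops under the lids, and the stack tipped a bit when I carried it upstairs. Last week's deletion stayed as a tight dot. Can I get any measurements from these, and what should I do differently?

I wouldn't take measurements from these, because surface water has almost certainly carried the cells around. Pouring hot and closing the lids left condensation, forty minutes gave the agar little time to firm up or dry, and tipping the stack ran liquid across both spots and around the rim. That moves cells whether or not they have flagella, so it gives you no reason to doubt the deletion. The clear patch was probably seeded by the same film, which makes even the tidy-looking halos unreliable. Photograph the plates for your notes and start again.

Cool the agar to about 50°C, pour 25 ml per dish on a level bench, and leave the plates unstacked to set for at least an hour or two. Then dry them with the lids off in a flow hood for about 15 minutes, until no liquid is visible. Keep that time consistent, since overdrying slows swimming. Without a hood, leave them closed on the bench overnight, and replace any wet lids. Pouring the day before is also the easiest protection against a rushed morning.

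Inoculate from fresh colonies of your original stocks, stabbing halfway into the agar with a toothpick. If you use liquid culture, keep it to 1 or 2 µl and let it soak in for ten minutes. Carry the plates flat on a tray and incubate them lid up, as soft agar can slide when inverted. Bacillus can move quickly, so at 37°C look after five or six hours.

Include one uninoculated plate, and one with the deletion alone. You should get a round wild-type halo, a tight deletion dot and a clean blank. Growth on the blank would point to contamination. If the deletion spreads only over the top, dry the plates a little longer, since Bacillus can slide on wet surfaces without flagella. If it makes a true halo within the agar, restreak it from the freezer and confirm the deletion by PCR.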